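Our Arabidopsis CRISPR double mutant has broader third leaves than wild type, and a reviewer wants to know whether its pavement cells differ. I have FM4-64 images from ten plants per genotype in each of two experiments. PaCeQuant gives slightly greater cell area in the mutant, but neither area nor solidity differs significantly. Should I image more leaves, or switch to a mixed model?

Start by remeasuring the images you have. Automated segmentation may lose the biggest, most lobed cells, making a mutant rich in them resemble wild type. Neither extra leaves nor a better model would restore those cells.

1. With genotypes masked, run a line from corner to corner of every field in ImageJ. Trace each whole, well-focused cell on it, aiming for 60 to 100 per genotype per experiment. This software-independent selection matters most.
2. Record area, solidity (area / convex hull area) and circularity (4π × area / perimeter²).
3. Superimpose PaCeQuant's outlines and mark omissions and splits. Check whether its distributions lack the large, low-circularity cells. Because lines catch big cells more often, also compare found and omitted cells among those you traced.
4. Estimate the genotype effect from each dataset, with the plant as the unit. Give the reviewer the traced result if omissions track shape or the effects disagree.

The bias is not widely documented, and this comparison will show its size in your images. Answer that the cells are unchanged only if the traced confidence intervals exclude differences that would matter.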